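A draft bacterial genome built from short unpaired reads can be nearly full length yet lack many of its tRNA genes. They sit in repeats that break the assembly, and deeper sequencing doesn't restore them. When processing rejects a particular class of sequence, the output can look complete without it.

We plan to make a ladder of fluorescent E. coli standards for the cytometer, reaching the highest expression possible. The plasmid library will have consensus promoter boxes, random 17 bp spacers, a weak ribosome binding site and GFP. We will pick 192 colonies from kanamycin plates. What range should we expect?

Here colony formation is the assembly step, and the promoters at risk are the strongest. Expect a convincing ladder that may lack its top rungs.

Near-optimal libraries can lose around four-fifths of their colonies, with survivors enriched for motifs that reduce transcription. The harm probably comes from transcription or the transcript, so weak translation is no guarantee. Before labelling any standard maximal:

1. Build a low-activity control with 15 bp spacers, and another without promoter boxes.
2. Compare colony yields across replicate assemblies, using matched DNA amounts and competent cells.
3. Sequence several dozen clones per library and compare motifs, including the extended −10 TG, expected by chance in one in sixteen.
4. If yield or composition indicates selection, label the top standard "strongest recoverable in this construct".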